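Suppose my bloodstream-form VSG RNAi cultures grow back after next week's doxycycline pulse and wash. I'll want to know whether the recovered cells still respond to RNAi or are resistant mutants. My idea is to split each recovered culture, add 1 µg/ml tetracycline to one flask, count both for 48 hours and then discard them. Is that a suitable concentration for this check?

Use the full 1 µg/ml tetracycline and leave it in for the whole 48 hours. A strong induction makes this test easy to interpret, because continued growth cannot reasonably be blamed on a marginal dose.

Keeping the inducer to a minimum is relevant during the earlier pulse, when you intend to wash it away and watch for recovery. There, residual drug could conceivably keep RNAi running. These flasks will be counted and discarded, with no recovery stage to protect.

Dilute each recovered culture to the same starting density in two flasks, adding tetracycline to one and solvent to the other. Set up the same pair from the original, never-induced RNAi line to show what a normal response looks like. Count at 0, 8, 24 and 48 hours, keeping the controls in exponential growth.

Arrest matching the original line is good evidence against resistant mutants, whereas continued growth calls for a check of VSG mRNA knockdown. Run the challenge at 1 µg/ml as you proposed.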